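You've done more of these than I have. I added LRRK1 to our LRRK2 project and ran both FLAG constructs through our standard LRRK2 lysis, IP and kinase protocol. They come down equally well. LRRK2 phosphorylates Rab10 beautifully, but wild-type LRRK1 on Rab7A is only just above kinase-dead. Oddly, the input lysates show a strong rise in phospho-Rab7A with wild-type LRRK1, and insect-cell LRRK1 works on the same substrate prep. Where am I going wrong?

LRRK1 is probably losing activity during lysis or IP, since your controls show that it works in cells and the substrate is fine.

1. I'd suspect the detergent first. LRRK2 buffers usually contain 1% Triton X-100, which recovers LRRK1 well but leaves it with low activity. Switch to 0.3% CHAPS, or the costlier 1% digitonin, and keep Triton out of the washes. Run your old buffer alongside to confirm, with detergent-free mechanical lysis as a fallback.
2. Its activating PKC phosphorylation may be coming off. Keep 1 µM microcystin-LR in lysis and washes, and try 100 ng/ml PMA for 30 minutes before harvest.
3. Bead binding may hinder it, so try eluting with 3xFLAG peptide.

For a quick diagnosis, incubate insect-cell LRRK1 in your lysis buffer with and without detergent, then dilute and assay. If nothing rescues the IP, use cellular phospho-Rab7A as your readout.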